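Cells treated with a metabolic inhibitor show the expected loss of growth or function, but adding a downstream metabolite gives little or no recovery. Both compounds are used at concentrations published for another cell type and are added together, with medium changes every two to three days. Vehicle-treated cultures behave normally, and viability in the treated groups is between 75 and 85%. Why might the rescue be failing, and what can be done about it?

Most likely the borrowed doses don't suit your cells. I would check these in order:

1. The inhibitor may be acting off target, as the reduced viability hints. Titrate down and use the lowest dose that inhibits the pathway.
2. The metabolite may not get in, or may itself cause the same defect, hiding a rescue. This depends on the cells and dose, so test 0.3, 1 and 3 times the dose, pH-matched, with and without inhibitor. For poor uptake, try a permeable form.
3. It may run out or arrive too late. Add it 2 to 4 hours beforehand and replenish daily.

Once the metabolite alone leaves growth or function intact, measuring its intracellular level is the quickest way to separate the rest. If it stays low, fix delivery. If it recovers but function doesn't, try rescuing a knockdown. Success there implicates drug side effects, while failure suggests another product is needed or something upstream accumulates.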